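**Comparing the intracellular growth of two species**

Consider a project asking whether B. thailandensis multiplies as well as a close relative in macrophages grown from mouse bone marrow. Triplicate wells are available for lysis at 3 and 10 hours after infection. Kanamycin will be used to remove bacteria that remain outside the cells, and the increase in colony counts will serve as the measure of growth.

Wash thoroughly after the kill step and continue the incubation without antibiotic. For these bacteria, two hours of 500 µg/ml kanamycin is a workable kill.

The customary low dose afterwards is misleading in this system. Although 20 µg/ml causes little killing in medium alone, seven hours of exposure depresses recovery of both species and makes the more sensitive one appear less able to survive. In its absence, they multiply similarly. Uniform dosing therefore does not ensure a fair comparison.

To monitor extracellular regrowth, plate a supernatant sample beside every lysate.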